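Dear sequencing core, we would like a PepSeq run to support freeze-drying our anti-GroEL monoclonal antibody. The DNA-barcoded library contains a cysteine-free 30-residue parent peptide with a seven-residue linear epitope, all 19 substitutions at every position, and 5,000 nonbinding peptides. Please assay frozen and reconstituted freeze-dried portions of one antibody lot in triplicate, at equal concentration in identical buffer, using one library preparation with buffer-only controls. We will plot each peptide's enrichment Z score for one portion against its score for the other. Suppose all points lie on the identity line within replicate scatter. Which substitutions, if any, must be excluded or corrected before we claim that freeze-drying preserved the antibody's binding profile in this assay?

We have 570 substitution variants, of which 133 alter the epitope and 437 alter the flanks. Even if every variant bound, they would make up only about a tenth of the library, so the 5,000 nonbinders should anchor the background for the Z scores. We should get many strong signals from the flanking variants and a range of weakened ones from the epitope, which gives the plot a meaningful spread.

The 30 cysteine variants are the obvious chemical suspects, because each introduces a lone thiol that could oxidize or form a disulfide. That might distort what we infer about cysteine at a given position. But both antibody portions meet the same library preparation in the same buffer, so any such distortion should appear on both axes. The same holds for prolines that change conformation, variants that translate poorly, and barcodes that amplify unevenly. Hydrophobic or basic variants might stick to the beads, which the buffer-only controls will reveal. None of these offers a plausible way to cancel a freeze-drying effect precisely enough to put every point on the line.

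Saturation could conceal a small affinity change among the strongest binders, if they are captured almost completely. The weakened epitope variants should remain responsive, though, and altered specificity would move some of them relative to the rest. A modest uniform loss of active antibody could also escape notice, but that concerns potency, whereas our claim concerns the binding profile in this assay. The triplicates supply the scatter against which that agreement is judged.

No substitutions need to be excluded or corrected. Given the stated result, we can confidently keep every peptide in the plot and say that freeze-drying preserved this lot's binding profile in this assay, within replicate scatter.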